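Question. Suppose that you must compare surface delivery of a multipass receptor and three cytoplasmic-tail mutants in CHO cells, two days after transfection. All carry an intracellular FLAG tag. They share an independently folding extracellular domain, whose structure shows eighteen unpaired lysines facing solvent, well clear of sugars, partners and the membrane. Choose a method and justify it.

Model answer. The usual choice, surface biotinylation, infers amount from attachment to one kind of site. Any such assay reads low when those sites are covered. It largely misses surface mouse TMC1, for example, probably because that channel's few outer lysines are inaccessible, so imaging against a membrane marker and fractionation are needed instead.

That failure requires a shortage of reachable amines. This receptor offers eighteen, in a domain that the mutations leave alone, so biotinylation is appropriate.

Label intact cells with sulfo-NHS-biotin on ice, quench, lyse and capture on streptavidin. Blot for FLAG, include the usual cytosolic leakage control, and compare surface-to-total ratios across independent transfections.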